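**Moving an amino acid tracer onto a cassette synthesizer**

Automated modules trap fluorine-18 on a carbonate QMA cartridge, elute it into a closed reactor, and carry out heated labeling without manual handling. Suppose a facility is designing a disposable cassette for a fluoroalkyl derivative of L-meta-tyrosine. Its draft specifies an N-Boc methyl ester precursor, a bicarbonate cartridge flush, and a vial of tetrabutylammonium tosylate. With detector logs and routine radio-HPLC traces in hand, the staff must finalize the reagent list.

Specify an N-trityl tert-butyl ester for the precursor vial. This protection can preserve essentially a single enantiomer even under hydroxide conditions, probably by hindering removal of the alpha proton. An N-Boc tert-butyl ester suffers moderate erosion, whereas the drafted methyl ester should be expected to lose almost all its optical purity. Neither detector logs nor achiral chromatography will show this.

The tosylate vial offers little insurance, because ion exchange releases base from the resin inside a module just as it does on the bench. Flushing with bicarbonate makes the eluate more basic than flushing with water. Delete that operation and program a 2 mL water rinse for a 46 mg cartridge.

Before fixing the design, establish a chiral separation with racemic reference material. Determine enantiomeric excess from peak areas as 100 × (S − R)/(S + R), both for the precursor lot and for the delivered tracer. This qualification matters because the protecting-group order is only a guide and heating differs among modules. Address a substantial decline through the precursor before reprogramming elution.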